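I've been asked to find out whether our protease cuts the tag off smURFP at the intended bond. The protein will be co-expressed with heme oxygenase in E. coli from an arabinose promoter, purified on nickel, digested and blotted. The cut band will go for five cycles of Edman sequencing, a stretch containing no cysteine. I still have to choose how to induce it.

My habit is to induce strongly, and maximum drive doesn't always give the most finished product. Ketone labelling in natural organic matter, for instance, falls off at a large reagent excess, for unknown reasons. With smURFP, 0.02% arabinose leaves roughly four chains in five without biliverdin, probably because supply lags, while 0.002% loads most of them, well beyond one per dimer.

So my prep may well be mostly empty. To mislead me, though, that would have to change what I read. Loaded and empty chains have the same sequence, and biliverdin attaches at a cysteine, which lies outside these five residues. Either form will identify the cut.

I'll use the usual 0.02%, purify, digest and submit the band, then compare the five residues with the expected junction.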